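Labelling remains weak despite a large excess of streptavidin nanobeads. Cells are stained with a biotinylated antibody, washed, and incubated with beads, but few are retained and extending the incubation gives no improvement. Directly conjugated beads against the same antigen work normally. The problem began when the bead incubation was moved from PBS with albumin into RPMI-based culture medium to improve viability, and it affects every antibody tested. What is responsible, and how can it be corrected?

Free biotin in the RPMI is almost certainly blocking the streptavidin. RPMI 1640 contains about 0.2 mg/L, or 0.8 µM, which is enough to swamp even a large excess of beads. Binding is effectively irreversible, so longer incubation cannot help, while directly conjugated beads are unaffected.

1. Discard any beads that have been diluted or stored in the medium, since washing will not restore them.

2. Return to PBS with 0.5% BSA, or use HBSS with glucose, 10 to 25 mM HEPES and BSA for better viability. Incubating for 15 to 20 minutes at 4 to 8 °C is usually enough.

3. If the cells need full medium, use biotin-free RPMI or standard DMEM, which contains no biotin. Use BSA or dialysed serum, because ordinary serum and supplements such as B-27 add biotin back.

4. Wash the cells twice in biotin-free buffer before adding fresh beads at the normal dose. Once the beads are bound and the excess removed, the cells can go back into RPMI.

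To confirm, split one stained sample between PBS with albumin, RPMI, and PBS with albumin plus 1 µM biotin. Only the first should label well. If the bead step must stay in RPMI, use directly conjugated beads or anti-immunoglobulin beads matched to your primary antibody.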